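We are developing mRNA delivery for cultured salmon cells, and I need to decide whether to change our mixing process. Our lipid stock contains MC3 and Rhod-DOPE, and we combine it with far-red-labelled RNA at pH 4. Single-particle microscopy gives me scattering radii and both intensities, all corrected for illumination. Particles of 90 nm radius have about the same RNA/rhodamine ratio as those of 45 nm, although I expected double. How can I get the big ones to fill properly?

They may already be properly filled, so examine the denominator before reformulating. Your expected doubling assumes that rhodamine stays in the shell. When Rhod-DOPE is present during acidic mixing, its signal tends to grow with volume, probably because positively charged MC3 gathers it into the interior as it does RNA. Both signals then rise about eightfold across your size range.

Remove RNA-free particles from the fit and count them separately. Next, regress the logarithm of each intensity on log radius, calling the RNA slope a and the rhodamine slope b. Your ratio should change by 2^(a−b). If both slopes are near 3, loading per volume is steady and needs no repair. If both are near 2, the larger particles really do hold less RNA per volume.

Do not act on a slight fall in RNA/r³ with radius, since sizing noise alone can create one.

The electrostatic account has not been tested directly, and few recipes have been examined. Make one batch with a labelled PEG-lipid instead. That label reports area, so uniform filling should produce the doubling you expected.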